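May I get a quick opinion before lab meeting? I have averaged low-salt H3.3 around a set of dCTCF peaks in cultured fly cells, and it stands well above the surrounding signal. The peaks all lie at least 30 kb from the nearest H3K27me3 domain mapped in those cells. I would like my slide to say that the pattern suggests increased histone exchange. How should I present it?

Go ahead with that wording. H3.3 and directly measured turnover point in opposite directions when dCTCF sits at an H3K27me3 boundary. Your sites are at least 30 kb from any such domain, and dCTCF sites away from boundaries do not show that mismatch.

Display the normalized average centered on the dCTCF summits, and give the ratio of peak to flanking signal. Describe it as suggesting increased exchange across this set of sites. Keep the word "suggests," since enrichment supplies no numerical rate.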